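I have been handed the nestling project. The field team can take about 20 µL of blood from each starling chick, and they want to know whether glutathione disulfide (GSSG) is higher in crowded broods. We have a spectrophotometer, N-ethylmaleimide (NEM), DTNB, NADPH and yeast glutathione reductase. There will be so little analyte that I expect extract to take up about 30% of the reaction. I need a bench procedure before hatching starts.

My most important step is to remove the NEM with three five-volume washes of 1-octanol. NEM inhibits the reductase, but the usual dichloromethane wash would itself cost me about half the rate, probably through dissolved solvent. Chloroform and ethyl acetate cost more. Matched standards would correct the bias without returning the signal. Barely soluble octanol keeps about 95%, with nothing to evaporate.

1. I will immediately dilute the blood tenfold in hypotonic buffer containing 2 mM NEM. After two minutes, I will add trichloroacetic acid to 1.5–2% and centrifuge. I must not linger, because NEM slowly modifies GSSG.
2. I will shake 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g, and discard the upper layer. Each round leaves a fifth of the NEM, so three leave about 16 µM.
3. The aqueous layer goes into 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base. I will confirm the pH on a mock extract.
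4. I will add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final, and follow A412 for two minutes. Everything stays at one temperature, since each degree shifts the rate by several percent.
5. I will subtract the blank slope, divide by the calibration slope from identically processed standards, and correct for dilution or normalize to hemoglobin.

Acid inhibits even after neutralization, so I will compare a processed standard with GSSG in plain buffer. If it lags badly, I will test acid alone, acid plus solvent, and then both with NEM. I want my lowest standard at least three times as fast as the blank, and a linear response with each enzyme lot.

This recipe is for human blood, where precision worsens below 15 µL. I cannot assume it transfers to starlings, so replicates and spike recovery come first.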